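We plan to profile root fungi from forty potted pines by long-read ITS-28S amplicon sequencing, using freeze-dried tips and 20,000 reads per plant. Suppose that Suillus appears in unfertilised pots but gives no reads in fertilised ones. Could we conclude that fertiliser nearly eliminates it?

You would be inferring absence after copying many different sequences together. Poorly recovered ones can disappear behind the rest. In reptile blood, for example, primers meant for the parasite Hepatozoon can favour a relative, concealing it in mixed infections. If Suillus is similarly hidden, you would blame fertiliser for a loss in your workflow.

In bacteria, long-read 16S-ITS-23S profiling can miss a genus at 10% or more while detecting it in other samples, so neither depth nor positives elsewhere supplies a ceiling. The cause is unknown and findings vary among labs. For fungi, this is only a suspicion.

Test it on the same extracts with Suillus-specific and total fungal qPCR, including positives and blanks. Clear amplification would expose a false negative. Otherwise, quote the qPCR's validated limit. Without that test, report non-detection and give no percentage.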